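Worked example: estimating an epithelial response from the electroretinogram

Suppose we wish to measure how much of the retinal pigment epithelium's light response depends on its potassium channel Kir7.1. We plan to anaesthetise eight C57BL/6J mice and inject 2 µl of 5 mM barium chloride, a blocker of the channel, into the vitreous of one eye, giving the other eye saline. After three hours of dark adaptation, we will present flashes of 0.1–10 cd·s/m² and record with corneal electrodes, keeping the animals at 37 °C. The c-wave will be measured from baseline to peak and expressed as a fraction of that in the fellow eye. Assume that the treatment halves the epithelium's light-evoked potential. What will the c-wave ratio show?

Follow the barium from the needle. It enters a vitreous of roughly 5 µl, so it starts at around a millimolar or more. Within minutes it meets the Müller cell endfeet, and it must cross the neural retina to reach the epithelium. Müller cells carry Kir4.1, which barium blocks at micromolar to tens of micromolar concentrations, whereas Kir7.1 is much less sensitive. Some barium clears during your three-hour wait, but if enough remains to halve the epithelial response, the Müller channels should be largely blocked.

Then the flash arrives and subretinal potassium falls. The epithelium responds with a cornea-positive potential, while the Müller cells normally produce a cornea-negative one, slow PIII, over much the same period. Your c-wave is their sum. Slow PIII would have to be small for its loss not to matter, but it normally cancels a substantial part of the epithelial signal.

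For illustration, let the saline eye have an epithelial component of +100 and a Müller component of −60, giving a c-wave of 40. Halving the first and abolishing the second gives 50, a ratio of 1.25. With a Müller component of −40, the ratio would be 0.83.

You should therefore expect a ratio well above 0.5, plausibly near or above 1, which could wrongly suggest that Kir7.1 contributes little. The exact value depends on the balance of the two components. To isolate the epithelial response, measure slow PIII in isolated retinas with and without barium to estimate the correction, or use epithelium-specific Kir7.1 knockdown, which avoids blocking the Müller channels.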